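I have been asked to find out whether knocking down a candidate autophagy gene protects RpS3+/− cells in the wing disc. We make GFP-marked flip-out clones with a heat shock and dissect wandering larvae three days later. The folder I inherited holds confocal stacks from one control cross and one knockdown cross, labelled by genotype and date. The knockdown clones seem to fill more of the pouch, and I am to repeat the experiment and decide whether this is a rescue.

The usual approach is to average all discs of each genotype, but that lets the sex ratio pose as a genetic effect. Minute cells cover substantially less of the pouch in males, so a knockdown sample with extra females would look rescued even if the gene did nothing. The inherited stacks cannot settle this, because nobody recorded sex.

For the repeat, I will sort larvae before dissection, looking for the large, clear testes of males, and compare knockdown females with control females. Coverage also drifts between heat shocks, so each batch needs its own female controls. For every disc I will divide GFP area by pouch area.

Protection is a claim about death, so I need a second measurement. I will stain for cleaved Dcp-1, image down to the basal side where dying cells collect, and score the apoptotic fraction of losers within 8 µm of winners and in clone centres. Border death does not detectably differ between the sexes. If coverage rises among females while border death stays put, I should suspect altered growth.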